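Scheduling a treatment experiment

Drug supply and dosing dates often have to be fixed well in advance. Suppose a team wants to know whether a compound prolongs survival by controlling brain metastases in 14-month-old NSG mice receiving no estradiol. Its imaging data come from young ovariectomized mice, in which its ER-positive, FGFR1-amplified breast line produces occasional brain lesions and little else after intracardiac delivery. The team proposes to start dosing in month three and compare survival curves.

Survival here may reflect tumors outside the brain. Older hosts can support metastases in both compartments without added estradiol, even following ovariectomy, so the dependence seen in youth cannot set the schedule. Assume that most or all mice will develop systemic disease. Since this pattern is established for few lines, first follow an aged pilot group, measuring head and body separately and checking drug tolerability. Start dosing well before body burden approaches humane limits, record why each mouse is removed, and judge brain efficacy by blinded lesion counts.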